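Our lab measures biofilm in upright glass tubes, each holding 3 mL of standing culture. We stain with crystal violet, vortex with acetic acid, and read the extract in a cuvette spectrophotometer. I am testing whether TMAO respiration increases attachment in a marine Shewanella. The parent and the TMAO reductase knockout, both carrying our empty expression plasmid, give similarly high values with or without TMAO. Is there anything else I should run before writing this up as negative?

Yes, stain another set and examine it before vortexing. Tubes, like wells, can carry both a band at the meniscus and a film at the oxygen-starved base. An empty plasmid sometimes enlarges that band until even a twofold respiratory effect disappears in the pooled extract.

Include parent and knockout without any plasmid, and grow all four strains with and without TMAO. Image each dry tube sideways and from underneath, grading band and base independently, with the base as your main outcome. Whether your plasmid causes this is unknown until you compare those bands.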